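**Interpreting enrichment**

Total iron analysis is used to find the mass of magnetic nanoparticles in a suspension. After warm citric acid treatment, however, much of the iron may be dissolved or in tiny fragments, and the calculated mass comes out too high. Any assay that lumps several forms together can exaggerate the one you want.

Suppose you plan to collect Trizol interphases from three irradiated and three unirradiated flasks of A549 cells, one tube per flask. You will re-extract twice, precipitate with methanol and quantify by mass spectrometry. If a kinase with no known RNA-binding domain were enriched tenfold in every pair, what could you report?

This signal also combines forms, so whatever the control misses gets credited to the interesting one. Uncrosslinked kinase is counted just as dissolved iron is. Because UV increases interphase recovery of free protein too, a separate control sets the background too low, and even consistent tenfold enrichment cannot establish binding.

1. Report a "UV-enriched candidate."
2. Repeat with SILAC isotope labeling, pooling equal amounts of irradiated and unirradiated cells before extraction.
3. Before protease digestion, immunoblot equal aliquots with and without RNase. Include unirradiated material, with nucleolin as a positive control and β-tubulin as a negative.
4. Report binding only if RNase strengthens the kinase band at its normal mass. Otherwise, record it as unproven.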